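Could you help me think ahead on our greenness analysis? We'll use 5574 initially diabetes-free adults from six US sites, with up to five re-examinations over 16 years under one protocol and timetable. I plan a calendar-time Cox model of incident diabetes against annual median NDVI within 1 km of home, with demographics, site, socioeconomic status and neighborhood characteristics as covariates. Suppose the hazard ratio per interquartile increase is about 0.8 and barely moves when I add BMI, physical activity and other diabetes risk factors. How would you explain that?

A calendar-time Cox model compares each person who develops diabetes with everyone still at risk on that date. With site included, the NDVI coefficient comes mainly from differences in greenness within sites. Adding covariates moves it appreciably when they predict diabetes and also track greenness after your existing adjustments.

A site term does assume that the sites' hazards stay proportional over time. For a departure to produce a ratio of 0.8, those hazards would have to diverge substantially, in step with changes in the greenness of the people still at risk. Your sites share a protocol and timetable, so diagnoses should accumulate on similar schedules, and their average differences are already absorbed. I would keep the model as planned.

Your result would mean that an interquartile increase in greenness is associated with about a 20% lower diabetes hazard, and that measured BMI, activity and the other risk factors account for little of it. Most likely, they vary only weakly with NDVI among people of similar demographics, income and neighborhood. BMI can strongly predict diabetes and still leave the greenness coefficient untouched.

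That gives little support to exercise or weight as the main pathway, although imprecise or baseline-only measurements would understate their contribution. Stress, sleep, air pollution and heat are candidates that this comparison does not test. Report both models, and describe the association as largely independent of the measured conventional risk factors.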